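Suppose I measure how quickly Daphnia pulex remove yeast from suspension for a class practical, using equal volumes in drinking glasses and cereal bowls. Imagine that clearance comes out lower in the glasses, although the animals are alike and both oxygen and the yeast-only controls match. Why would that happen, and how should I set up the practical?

Young Daphnia magna and Moina micrura eating green algae swim more slowly and clear less in taller, narrower vessels, even with matching controls. The reason is unsettled. They may spend more effort swimming against gravity and meet less food, or, though this is untested, shaking may resuspend food less well. Your species and food lie outside that evidence, so compare both containers simultaneously, with six grazed and six yeast-only vessels each and everything else matched. That can reveal a difference but cannot explain it. For the class, give everyone identical bowls, fills and mixing instructions.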